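Dear colleague,

Alanine substitution is meant to reveal what a protein's phosphates do by removing their attachment points. Near a docking motif, however, it can also weaken a partner's binding, probably because the partner rests on those very residues. Several slight losses add up to what looks like a strong need for phosphorylation.

Something similar happens with the splicing protein TDP43. Replacing every aromatic residue in its disordered segments prevents droplets and impairs splicing, yet replacing only the phenylalanines prevents droplets with splicing largely intact. In each case, the experimenter removes more than intended and charges the entire loss to one function. Now to your plan.

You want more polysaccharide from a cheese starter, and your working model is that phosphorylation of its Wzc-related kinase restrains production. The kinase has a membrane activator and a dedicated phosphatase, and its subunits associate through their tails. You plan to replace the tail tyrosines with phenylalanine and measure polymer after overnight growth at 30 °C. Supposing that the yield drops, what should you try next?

Your tyrosines, like the residues beside the motif, lie where proteins meet. Their hydroxyls probably help the subunits cling together, and phenylalanine could part them much as phosphate does. You might have built an imitation of the phosphorylated kinase, and would discard a correct model because of it. I can only suspect this in your starter, since some bacteria really do need kinase activity for production.

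The TDP43 remedy of a smaller edit won't reliably help, because a single tyrosine may make the contact. Return to the normal tail instead. Change the Walker A lysine to alanine, delete the phosphatase separately, and then combine the two. Measure polymer against the parent, blotting for both kinase and phosphotyrosine. If your model is right, the dead kinase should yield more, the deletion less, and the double about as much as the dead kinase. If the single mutants go the other way, conclude that phosphorylation stimulates production.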